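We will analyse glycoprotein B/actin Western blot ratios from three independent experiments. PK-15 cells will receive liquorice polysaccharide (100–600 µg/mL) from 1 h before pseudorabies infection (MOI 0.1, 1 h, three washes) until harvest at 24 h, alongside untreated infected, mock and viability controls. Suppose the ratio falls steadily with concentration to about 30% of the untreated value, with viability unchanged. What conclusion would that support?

I read the ratio as viral protein accumulated per amount of cell material. With viability unchanged and actin accounting for loading, a steady fall is hard to attribute to dead or missing cells.

I do wonder whether the low inoculum flatters the compound. At an MOI of 0.1, roughly a tenth of the cells are infected initially, and 24 hours allows further rounds, so modest inhibition in each round can compound. Two rounds at roughly 55% efficiency would give about 30% overall. A larger inoculum might therefore show a smaller effect. However, every well receives the same virus dose, so this can only amplify inhibition that already exists. It cannot create a concentration-dependent decline, and a multicycle assay is a normal way to detect antiviral activity.

I would conclude that liquorice polysaccharide inhibits pseudorabies infection in PK-15 cells under these conditions, reducing glycoprotein B accumulation by about 70% at the highest concentration without detectable cytotoxicity. Since it is present throughout, the result does not identify whether attachment, entry, replication or spread is affected, and I would titrate the supernatants before putting a figure on the reduction in infectious virus.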